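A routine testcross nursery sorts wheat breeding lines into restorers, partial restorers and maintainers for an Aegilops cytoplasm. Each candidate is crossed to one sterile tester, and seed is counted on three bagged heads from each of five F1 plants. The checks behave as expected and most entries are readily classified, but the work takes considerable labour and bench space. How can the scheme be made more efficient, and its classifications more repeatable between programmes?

The scheme is sound as a first screen, and the best saving is to test in two stages so that only doubtful entries get the full effort. Start with three F1 plants and two bagged heads each, which cuts counting from 15 heads to six. Heads on one plant are subsamples, so drop heads before plants. Keep reserve seed, and retest intermediate or inconsistent entries with eight to ten plants. Retain five or more from the outset for candidates that may still be segregating.

Before switching, resample your existing records to see how often the smaller scheme would have changed a classification. Obviously full or empty heads can be scored visually against reference photographs, leaving threshing for the rest. Single plants in pots of about one litre save bench space, while short field rows are cheaper for large numbers if one cycle a year is enough. Markers for known restorer genes, such as Rfv1 on 1BS for kotschyi cytoplasm, can help prioritise crosses once validated in your material, but will miss modifiers.

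For repeatability, have programmes share the same tester seed source and the same restorer, partial restorer and maintainer checks. The partial restorer matters most because it is usually the most sensitive to environment. Bag the main spike and first tiller before anthesis, and express fertility as grains in the two basal florets of each developed spikelet divided by the number of those florets. Include the bagged sterile tester to detect stray pollen or leaky sterility, and a normal-cytoplasm cultivar to reveal stress.

Agree on boundaries beforehand. Reasonable starting points are at least 80% of the restorer check's F1 for restorers and essentially no seed for provisional maintainers. Report the percentages and the temperatures from booting to flowering alongside the classes, and exchange about ten coded lines to compare scoring. Reserve a second tester and environment for lines you intend to use as parents, and confirm maintainers during backcrossing.

If your cytoplasm is kotschyi, a line with a working 1BS restorer can give an almost sterile F1, possibly through background effects, yet restore normally in the first backcross. Before listing a line with intact 1BS as a maintainer, pollinate its F1 with the 1BL.1RS maintainer and score the progeny that markers show to carry 1BS. Seed set like that of the restorer check's F1 means the allele works.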